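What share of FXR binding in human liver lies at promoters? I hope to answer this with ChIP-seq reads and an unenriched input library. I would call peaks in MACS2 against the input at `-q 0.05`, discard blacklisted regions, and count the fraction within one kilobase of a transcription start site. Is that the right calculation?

A quick percentage could mostly describe where background peaks fall. Including input produces roughly eightfold more calls at that cutoff in one human liver FXR dataset. Whether your denominator grows similarly needs checking.

Call again without input, leaving everything else unchanged. Compare FXR motif frequency in the peaks that input adds against matched random regions. If additions are few or clearly enriched, use your original list. If most are flat and motif-poor, try a better control first. Calculate the promoter share from the new list if it keeps recognized targets and shows stronger motif support.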